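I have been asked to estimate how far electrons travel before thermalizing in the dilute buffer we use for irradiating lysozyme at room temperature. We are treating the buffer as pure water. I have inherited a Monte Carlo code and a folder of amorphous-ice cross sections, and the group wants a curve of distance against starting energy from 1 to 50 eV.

The elastic table needs replacing first. Even used correctly as isotropic momentum-transfer values, ice data turn electrons too slowly, so my distances could be severalfold too long, especially below 20 eV. No single multiplier repairs every energy.

I will take liquid-microjet mean free paths, set σ_el = 1/(nλ_el) with n = 33.4 nm⁻³, and draw deflections from their matching angular distributions. Labs report mixed results, so I must check my curve twice: against photoinjection distances below 2.5 eV, and against the radiolysis root-mean-square separation of 7–8 nm at 8–14 eV.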